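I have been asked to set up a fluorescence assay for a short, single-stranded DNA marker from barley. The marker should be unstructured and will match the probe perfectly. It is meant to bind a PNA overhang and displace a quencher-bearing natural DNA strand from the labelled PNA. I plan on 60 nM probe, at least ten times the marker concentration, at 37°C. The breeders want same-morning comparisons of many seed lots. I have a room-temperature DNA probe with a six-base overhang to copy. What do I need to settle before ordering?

I need to settle the overhang first. Six bases is where all-DNA reactions level off at room temperature, but DNA invading a PNA–DNA duplex at 37°C gains speed all the way to ten, and still only nears 10⁵ M⁻¹s⁻¹. My own view is that tough PNA–DNA pairs and the higher temperature share the blame. If I copy the old probe and read early, a good seed lot could look short of marker.

The time to 90% reaction is 2.3/(kC), with C the excess probe concentration. For ten bases at 60 nM, rate constants of 10⁵ and 3 × 10⁴ M⁻¹s⁻¹ give about 6 and 21 minutes. Those constants belong to one family of sequences, so I will only pencil them in for barley.

My first plate will hold DNA inputs that pair with six, eight and ten overhang bases, plus a blank without input, all in assay buffer. I will record for an hour, or longer if anything is still rising. I am ordering ten bases, keeping them unless a shorter pairing keeps pace, and scheduling readings from the measured 90% time.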